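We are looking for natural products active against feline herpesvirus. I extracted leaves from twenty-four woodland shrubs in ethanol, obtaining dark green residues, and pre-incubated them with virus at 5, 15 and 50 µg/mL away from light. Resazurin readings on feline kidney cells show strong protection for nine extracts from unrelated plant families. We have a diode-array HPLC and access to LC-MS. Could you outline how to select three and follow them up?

Green residues from unrelated plants, all active against an enveloped virus, suggest pheophorbide A. This common chlorophyll breakdown product can protect at tens of ng/mL despite dark incubation. A trace could explain a whole hit, so picking the strongest extracts risks isolating it three times. Discarding all that contain it would probably remove your best leads as well. Work out its contribution instead.

1. Quantify it in all twenty-four extracts at 650 nm on your HPLC, using an authentic standard.

2. Test the pure compound with your virus, kidney cells and lighting in three independent runs. Use up to twenty concentrations, clustered where the response rises steeply. Laboratories have had mixed results, so verify that it is active at your extracts' levels before expecting the correction to help.

3. Fit P(c) = c^h / (EC50^h + c^h). Here P is fractional protection, EC50 gives half protection, and h is the slope.

4. At every dose, calculate c = dose × pigment mass fraction, then excess = measured protection − P(c). This difference should drive your decision.

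5. Compare within a dose-dependent response, preferably at the lowest strongly protective, non-toxic dose. Dilute if P(c) nears 100%, because additional activity cannot show there. Consult virus-free wells throughout: toxicity can push protection below prediction, and stimulated metabolism can lift it above 100%.

6. Estimate noise from controls, starting at about ten percentage points. Retain extracts with over 80% protection and a significantly positive excess, allowing for error in both terms. With negligible pigment, compare against zero plus noise. Take the three largest excesses, settling ties by lower effective dose.

7. Partition these between ethyl acetate and water. Repeat the comparison on both phases and subsequent fractions, since the pigment distributes unevenly.

8. Find LC-MS features enriched in fractions with excess relative to inactive neighbors, and test pure candidates.

The unexplained activity may prove to be tannins, other chlorophyll derivatives or synergy. This approach sets priorities and has not been shown to deliver new antivirals.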